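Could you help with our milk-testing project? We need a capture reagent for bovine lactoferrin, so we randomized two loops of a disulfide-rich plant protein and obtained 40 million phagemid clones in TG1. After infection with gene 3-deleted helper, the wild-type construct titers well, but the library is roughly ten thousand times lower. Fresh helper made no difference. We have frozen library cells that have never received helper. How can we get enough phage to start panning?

I would keep TG1 for cloning, recovery and titering, and make the phage in F-negative cells that already contain helper. Your wild-type control cannot reveal the effects of harmful variants, which may spread through a TG1 culture when released particles enter other cells through F pili. This mechanism is unproven and experience covers few scaffolds, so begin with a check.

1. Superinfect small cultures of wild type, library and a one-to-one mixture. If the mixture gives far less than half the wild-type yield, the library is suppressing other producers.
2. Introduce your kanamycin-resistant helper DNA into DH5alpha by transformation, and prepare electrocompetent cells. This strain lacks the pili needed for phage entry.
3. Expand your frozen library without helper and extract the plasmid pool.
4. Electroporate that pool into the helper-carrying DH5alpha and plate dilutions to count transformants. For N equally represented clones, T transformants retain a fraction 1 − exp(−T/N). You need 120 million to keep about 95%, so pool several electroporations if necessary.
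5. Let the cells recover, then shake overnight in a non-baffled flask with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL. Use 32°C, which tends to yield more than 37°C.
6. Spin out the cells and titer on TG1. Look for 10^10 to 10^11 ampicillin-resistant units per mL. Packaged helper, counted on kanamycin, should be more than 1,000 times scarcer.
7. Multiply titer by volume and divide by library size to get coverage. At those yields, 2 mL gives 500 to 5,000 copies per clone. Pan with buffered, blocked supernatant, omitting PEG precipitation as a precaution against aggregates.
8. Infect TG1 with each round's output, purify the plasmids and go back to step 4.

Sequence the input DNA and packaged pool to look for lost diversity. Check display and folding too, since abundant particles guarantee neither.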